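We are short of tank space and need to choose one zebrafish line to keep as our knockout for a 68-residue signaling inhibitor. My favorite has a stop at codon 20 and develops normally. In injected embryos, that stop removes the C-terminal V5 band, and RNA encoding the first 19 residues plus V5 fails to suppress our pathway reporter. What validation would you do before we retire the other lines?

The usual approach is to accept a missing band and an inactive tagged fragment, but neither tests the peptide your fish can make. That peptide has no V5 to detect, and adding fourteen residues to nineteen could destroy its activity. The precedent is a single protein expressed from plasmids, so treat this as a possibility to check.

Keep the other lines for now. List any downstream in-frame starts, then prepare closely matched, untagged RNAs for wild type, your exact allele and a null. For the null, put a stop at codon 2 and remove those downstream starts. Inject equal amounts into sibling embryos, and include a mock injection.

Using normalized reporter signals, calculate (null − mutant)/(null − wild type). A result near zero supports loss of inhibition. A result near or above one means your favorite retains activity and cannot serve as a knockout. Moving V5 to the other end would not settle this.

Before calling the protein dispensable, examine fish that make no peptide. If only they develop abnormally, try rescuing them with the untagged fragment.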